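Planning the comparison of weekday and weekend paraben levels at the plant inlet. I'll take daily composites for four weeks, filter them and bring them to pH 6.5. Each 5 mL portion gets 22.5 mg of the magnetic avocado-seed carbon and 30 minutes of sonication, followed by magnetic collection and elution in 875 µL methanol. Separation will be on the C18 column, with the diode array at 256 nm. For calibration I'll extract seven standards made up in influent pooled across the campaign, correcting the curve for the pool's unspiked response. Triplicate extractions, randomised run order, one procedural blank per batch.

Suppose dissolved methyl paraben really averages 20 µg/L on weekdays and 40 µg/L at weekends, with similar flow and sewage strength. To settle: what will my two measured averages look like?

If your averages came out wrong with clean blanks and tight triplicates, I would first look at the extraction, because sewage organics compete for the carbon and a procedural blank cannot show that. Your standards, though, go through the same extraction in the same kind of sewage, so reduced recovery is already built into the slope. To erase a twofold difference, weekend recovery would have to be half the weekday value, which is implausible at similar sewage strength. Saturation by the paraben is also unlikely, since each portion holds only 0.1–0.2 µg against 22.5 mg of carbon.

Next I would consider something co-eluting at 256 nm. Correcting for the unspiked pool fixes the calibration intercept, but leaves any such signal in the samples. An interferent equivalent to 10 µg/L would give you 30 and 50, preserving the difference while shrinking the ratio. However, your roughly 5.7-fold concentration gives up to about 115 and 230 µg/L in the extracts, which should be measurable peaks. With reasonable C18 separation I would expect a much smaller contribution, and the diode array spectra let you check for it.

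The step none of your controls sees is the wait before filtration, when sewage microbes can hydrolyse the ester. Losses could be substantial if composites sat warm, or if weekend bottles waited until Monday. With ordinary refrigerated sampling and prompt daily filtration, they should be modest and similar in both groups. Freeze the filtered portions and pool until needed, and extract standards soon after spiking.

You should therefore measure close to 20 µg/L on weekdays and 40 µg/L at weekends, within roughly 10–20%, with the twofold difference clearly visible. No further recovery correction is needed, because your extracted standards already supply it.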